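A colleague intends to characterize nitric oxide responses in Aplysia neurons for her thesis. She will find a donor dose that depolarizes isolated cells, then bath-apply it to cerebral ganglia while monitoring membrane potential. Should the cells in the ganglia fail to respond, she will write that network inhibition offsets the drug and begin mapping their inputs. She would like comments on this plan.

The mapping is premature, because tissue that makes NO can conceal a donor's action. Helisoma B19 neurons lose their depolarization to 100 µM NOC7 in excised ganglia and regain about 3 mV once NO synthase is inhibited. That may not carry over to Aplysia, but it is where she should begin. She should treat unresponsive ganglia with 1 mM L-NAME and 100 µM 7-nitroindazole for 1 to 2 hours, then repeat her dose, checking against time-matched vehicle controls. I recommend reserving the mapping for a response that stays absent with enzyme block and donor access verified.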